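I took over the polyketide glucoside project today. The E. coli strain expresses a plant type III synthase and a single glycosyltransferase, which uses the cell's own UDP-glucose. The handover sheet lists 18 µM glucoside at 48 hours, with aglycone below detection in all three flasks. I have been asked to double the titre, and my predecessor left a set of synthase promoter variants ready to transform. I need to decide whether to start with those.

Could full conversion be hiding a sugar problem? That worry applies when an added TDP-deoxysugar pathway depresses polyketide output while host enzymes compete for TDP-4-keto-6-deoxy-D-glucose. My donor is native UDP-glucose, so I have no such pathway, and deleting rmlC, wecDE or vioAB would spare an intermediate my product never uses.

The ordinary reading is reasonable here: glucosylation keeps up, and I should make more aglycone. I'll test the promoter variants against the parent in biological triplicate, rank them by glucoside titre, and watch for aglycone appearing as flux rises.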